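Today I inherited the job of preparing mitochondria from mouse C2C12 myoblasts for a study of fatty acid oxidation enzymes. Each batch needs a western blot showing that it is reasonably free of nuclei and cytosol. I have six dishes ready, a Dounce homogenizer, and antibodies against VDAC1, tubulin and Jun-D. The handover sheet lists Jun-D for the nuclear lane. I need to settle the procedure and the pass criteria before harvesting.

The choice that matters most is the nuclear marker, because I can only blame a band on nuclei if the protein has no home in mitochondria. Jun-D does not meet that condition. Both it and c-Jun occur in the mitochondria of some human cells, including HepG2. I don't know whether mouse myoblasts behave similarly, so a band would be ambiguous, and I could spin away good material chasing it. I will order an antibody to the chromatin protein histone H3. Borrowing one against CREB or STAT3 would not help, since those have also been reported in mitochondria.

My procedure will be as follows.

1. I will homogenize gently on ice and pellet the nuclei at about 720 × g for 7 minutes, saving that pellet.
2. I will draw off just the top 70% of the supernatant and spin it at 10,000 × g for 12 minutes. The pellet is my mitochondrial fraction, and the liquid is my cytosolic sample.
3. I will run 20 µg of each fraction, stopping before the dye front leaves the gel. A 0.2 µm membrane will help retain H3, which migrates near 17 kDa.
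4. I will probe for H3, VDAC1 and tubulin, and look at the nuclear lane first. Unless H3 is strong there, an empty mitochondrial lane tells me nothing.
5. I will pass a batch whose mitochondrial lane has enriched VDAC1, faint tubulin and at most a trace of H3 after a long exposure. Clear H3 means another low-speed spin or gentler homogenization.

Probing Jun-D alongside H3 will show me how it behaves in these cells, but it will not fail a batch that lacks H3. My batch record will also say that I have not checked for other organelles, such as endoplasmic reticulum.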